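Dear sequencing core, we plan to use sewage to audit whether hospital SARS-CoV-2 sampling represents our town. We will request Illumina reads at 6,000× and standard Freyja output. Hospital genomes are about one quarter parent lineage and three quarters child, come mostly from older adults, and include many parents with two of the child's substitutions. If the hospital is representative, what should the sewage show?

Dear colleagues,

Your comparison relies on a model with a closed list of signal sources. When a real source is missing from such a list, its contribution goes to whichever listed one can best imitate it. In MRI of brain blood flow, for example, labelled water reaches the cerebrospinal fluid, and a model without a fluid term inflates flow in the neighbouring grey matter.

Your unlisted source is the parent carrying those two substitutions, and the child is its likely beneficiary. Expect the sewage to show less than a quarter parent, though we can't say how much less. You could end up calling a representative hospital biased.

Freyja gives each lineage one barcode, so genomes that have moved away from their root can be misallocated even at 6,000×, and bootstrap intervals won't expose it. Please request WEPP instead. We would select haplotypes from the full mutation-annotated tree covering your dates, fit their proportions, and then total them by lineage. Send us the hospital genomes so that we can test the split on simulated mixtures, and compare the final totals with your cases allowing roughly a week's lag.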